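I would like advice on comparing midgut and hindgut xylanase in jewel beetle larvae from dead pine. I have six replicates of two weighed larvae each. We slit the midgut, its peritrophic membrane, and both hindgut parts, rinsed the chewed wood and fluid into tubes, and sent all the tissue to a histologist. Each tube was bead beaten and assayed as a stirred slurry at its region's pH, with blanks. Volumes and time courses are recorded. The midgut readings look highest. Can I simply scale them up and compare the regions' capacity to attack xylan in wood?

Yes, the ordinary calculation is right for these samples. Regional homogenates can mislead when they contain gut wall, because enzymes in midgut tissue are counted even though they probably never meet the wood. Your tissue went to the histologist before anything was homogenized, so your tubes hold the material that surrounded the food. Assaying the slurry also kept enzymes attached to wood in the measurement.

Go ahead with the data you have.

1. Subtract the matching blanks, which account for reducing sugar already present in the gut material and substrate.
2. Convert the corrected readings to µmol of reducing sugar with your xylose standard curve.
3. Take the slope over the linear part of each time course to obtain µmol per minute.
4. Multiply that rate by the total slurry volume divided by the volume assayed, allowing for any dilution.
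5. Divide by the combined body mass of the two larvae. You now have each compartment's activity in µmol per minute per gram of insect.
6. Sum the two hindgut values for each replicate. Do this before judging the ranking, since two modest values can together exceed a larger one.
7. Subtract the hindgut total from the midgut value within each replicate. Report the mean of the six differences with its confidence interval, using a paired test if you need one. The sample size is six, because larvae sharing a tube are not separate observations.
8. Plot the three compartments individually as well, so that readers can see what went into the totals.

If the midgut still leads, conclude that it has the greater capacity to hydrolyze xylan under your assay conditions. No further dissection or correction is needed. Keep the claim to capacity, because the amount of xylan that a living larva digests in each region also depends on how long the wood remains there.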